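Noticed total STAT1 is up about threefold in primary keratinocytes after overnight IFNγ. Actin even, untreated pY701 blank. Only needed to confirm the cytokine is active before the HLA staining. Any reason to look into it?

No, that's the expected result. STAT1 is itself an interferon-inducible gene, and a threefold rise in total protein after overnight IFNγ is entirely ordinary in keratinocytes. With even actin and no pY701 in the untreated cells, you have good evidence that the cytokine is active and the cells respond.

Go ahead with the HLA staining using the same stock and dose, with untreated cells alongside. Class I is usually up by 24 hours, while HLA-DR depends on CIITA being induced first and is better assessed at 48 to 72 hours.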